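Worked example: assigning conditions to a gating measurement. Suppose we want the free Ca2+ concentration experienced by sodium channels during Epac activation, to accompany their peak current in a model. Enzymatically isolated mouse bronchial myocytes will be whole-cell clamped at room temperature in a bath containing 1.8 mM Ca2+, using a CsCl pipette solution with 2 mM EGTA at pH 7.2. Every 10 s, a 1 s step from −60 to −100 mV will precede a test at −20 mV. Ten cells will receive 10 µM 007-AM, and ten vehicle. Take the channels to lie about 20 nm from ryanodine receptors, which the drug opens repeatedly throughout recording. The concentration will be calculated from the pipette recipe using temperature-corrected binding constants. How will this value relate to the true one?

Let's start with what our number responds to. The recipe gives equilibrium Ca2+ in the pipette, which with 2 mM EGTA and no added calcium is roughly nanomolar or less. We would get that same number whether the ryanodine receptors opened constantly or never, so it cannot register release.

Can EGTA hold the channels' surroundings at that value? With an on-rate of roughly 3–10 × 10^6 per molar per second, it takes about 50–170 µs to capture an ion. That allows diffusion over roughly 100–200 nm, so at 20 nm we have intercepted very little. A release current of a few tenths of a picoampere then gives roughly 10–50 µM at the sodium channel. Store depletion could shrink this, but it would need to almost abolish release to close the gap, and we have bath calcium for refilling.

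So our calculation will underestimate the true concentration during openings, by roughly a thousandfold or more. The time average will be lower than those peaks, depending on open probability, and vehicle cells should lie nearer baseline. We should label the value as pipette Ca2+ and model local transients separately. Before calling any drug effect Ca2+-independent, we should repeat with 10–20 mM BAPTA, which strongly reduces the local signal, and with release blocked by ryanodine.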